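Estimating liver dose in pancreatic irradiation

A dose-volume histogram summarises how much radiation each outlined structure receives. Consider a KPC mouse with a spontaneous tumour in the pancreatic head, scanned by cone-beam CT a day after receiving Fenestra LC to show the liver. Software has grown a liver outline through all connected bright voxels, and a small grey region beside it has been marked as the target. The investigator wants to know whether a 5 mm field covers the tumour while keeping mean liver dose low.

Both outlines must be reviewed before either question can be answered. Fenestra LC also builds up in spontaneous KPC tumours, whose dense stroma does not prevent slow entry. At 24 hours their brightness ranges from that of kidney to roughly that of liver. The software may therefore have assigned bright tumour to the liver, and a plan that spares this "liver" would underdose the cancer.

Redraw the pancreatic mass from its shape and position, with ultrasound as a cross-check and liver, spleen and kidney as brightness references. Enclose enhanced and dim portions together, and remove the whole mass from the liver outline. Then choose a field that covers it with a setup margin and recalculate. Coverage is the fraction of tumour voxels receiving the prescribed dose, and mean liver dose is the average over the corrected liver voxels. Later scans need the same care, since tumour enhancement can persist for at least six days.

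This uptake has only been described qualitatively in few animals, and it may not mark the true cancer margin. Scanning excised tumour beside the reference organs provides a local check of uptake.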